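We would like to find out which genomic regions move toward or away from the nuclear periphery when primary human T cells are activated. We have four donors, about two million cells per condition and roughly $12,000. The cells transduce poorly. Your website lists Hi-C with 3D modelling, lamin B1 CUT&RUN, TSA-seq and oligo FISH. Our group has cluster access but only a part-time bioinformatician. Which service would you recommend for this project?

We'd recommend lamin B1 CUT&RUN, with oligo FISH on a few hits if funds allow. It measures lamina association, needs no transduction, and has an analysis your bioinformatician can manage part time.

Run resting and activated cells from all four donors, using about 500,000 cells per reaction, a matched IgG control and 20 to 30 million read pairs per library. Pilot one donor first, because lamina chromatin is poorly soluble and can give weak signal. Choose one activation time, such as 48 hours with CD3/CD28, and confirm it by CD25 and CD69 staining. Concanavalin A capture beads can stimulate T cells, so use nuclei or lightly fixed cells.

Analyse enrichment in 50 to 100 kb bins, paired by donor, rather than calling peaks. Fix spare cells on slides at each harvest for FISH, and account for nuclear size when scoring, since activated nuclei swell considerably.

Subject to a quote, aim to put about two thirds of the budget into CUT&RUN and sequencing, and the rest into FISH on three or four loci.

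TSA-seq is better for graded distances from the lamina, but usually needs more cells than you have. Hi-C with modelling makes sense if you also want compartments and loops, though it infers position indirectly and needs far more sequencing and analysis. FISH alone is best if you already have a shortlist.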